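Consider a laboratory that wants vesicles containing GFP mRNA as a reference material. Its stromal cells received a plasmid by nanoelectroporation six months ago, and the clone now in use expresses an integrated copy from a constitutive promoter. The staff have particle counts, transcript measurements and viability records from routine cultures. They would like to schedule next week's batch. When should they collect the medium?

Most people would add fresh medium and harvest a day or two later, and here they would be right. Early collection matters just after plasmid nanoelectroporation, when vesicle mRNA can peak at around eight hours and fall despite continued expression and secretion. But these cells were pulsed six months ago. That response is long over, and they express an integrated gene continuously. So use the customary interval, keep density and viability consistent, and measure copies per particle as the ordinary check on each batch.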